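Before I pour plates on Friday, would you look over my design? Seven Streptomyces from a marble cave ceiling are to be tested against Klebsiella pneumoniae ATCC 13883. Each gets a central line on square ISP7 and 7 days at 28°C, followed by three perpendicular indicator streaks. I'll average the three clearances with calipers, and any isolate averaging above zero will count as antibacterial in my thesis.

The culture conditions are fine, but change the scoring rule. With some cave Streptomyces on ISP7, this strain grows near the line and is partly or completely inhibited farther out. Three clearances of zero can therefore come from an active isolate.

Pour an eighth plate on Friday for a known inactive isolate, and treat it like the rest. When the week is up, suspend several similar colonies from an overnight LB plate in LB broth to an OD625 of 0.08–0.13. Swab your streaks 2 cm apart and incubate overnight at 37°C.

Next morning, work along each streak to its tip, comparing it with the eighth plate. Use the calipers to locate the inner and outer boundaries of every affected region, and describe it as no growth or impaired growth. Should a region be hard to call, rerun it with replicate inward and outward strokes, and accept it if it reappears at that distance while the control is uniform.

In the thesis, count an isolate as antibacterial when it inhibits any stretch of the streak, even if its average clearance is zero.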